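What else lights up when a trusted label is used somewhere new? In brown fat from cold-exposed mice, the macrophage marker F4/80 also stains an expanding set of dendritic cells. Much of the division credited to macrophages is probably theirs, even though macrophage numbers are rising too.

Likewise, the genetic driver Atoh1-CreERT2, chosen for marking touch-sensitive Merkel cells in skin, can tag mainly their neighbours in the mouth. Those also react to pressure, so the recordings look convincing. Both labels deliver a real signal from an unintended source.

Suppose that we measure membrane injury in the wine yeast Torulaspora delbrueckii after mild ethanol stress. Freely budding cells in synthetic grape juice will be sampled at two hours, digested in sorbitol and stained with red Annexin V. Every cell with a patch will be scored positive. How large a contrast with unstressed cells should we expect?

A borrowed label is again the sole judge of identity. The counterparts of the dendritic cells and oral neighbours may be bud scars, where unstressed baker's yeast exposes phosphatidylserine. If that carries over, controls could score in the tens of percent. Total injury would be overstated, yet the contrast would shrink, because wounding an already positive mother adds nothing. Both the species and the stress need checking, as follows.

1. Add Calcofluor white, and collect both channels from top to bottom of each cell.
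2. Establish whether control patches coincide with chitin rings, which are scars.
3. Score only patches outside rings. Retain those on chitin spots, since baker's yeast deposits chitin at wounds.
4. Do not trust low dye uptake, as wounds may reseal rapidly using calcium. Incubate undigested cells in DAPI for 15 minutes with ethanol, 20 mM EGTA, both or neither, and look for high uptake confined to the combination.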